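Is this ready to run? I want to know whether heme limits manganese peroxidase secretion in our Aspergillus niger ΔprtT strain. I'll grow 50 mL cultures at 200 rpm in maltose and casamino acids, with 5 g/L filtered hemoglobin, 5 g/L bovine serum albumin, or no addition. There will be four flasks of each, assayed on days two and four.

Best answer: Look at what your active ingredient arrives in. It's a small passenger on a large carrier, and carriers can have effects of their own, which get booked to the passenger unless a control reproduces them. Lipid-protein nanodisks, used to deliver a signalling protein to mouse blood progenitors, can increase cell numbers even when empty. Nobody knows why.

Hemoglobin is about 96% protein by weight, and albumin is your only attempt at an empty carrier. Unfortunately, in this system it gives roughly a threefold gain at best, where hemoglobin can give tenfold or more. You'd read the gap as heme limitation.

Yet soy protein and skim milk, with no heme, can deliver the whole boost, and hemin may deliver none. They may divert proteases that remain after prtT deletion, though that's unproven. Not every lab sees the same thing, so find out in your strain.

Before starting, add arms with 5 g/L soy and 7.5 g/L milk, from 50 g/L stocks autoclaved for 15 minutes. Include hemoglobin at matching protein doses, and fresh hemin both alone and with soy. Sample daily. If either protein equals hemoglobin and hemin adds nothing, you have no case for heme limitation.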